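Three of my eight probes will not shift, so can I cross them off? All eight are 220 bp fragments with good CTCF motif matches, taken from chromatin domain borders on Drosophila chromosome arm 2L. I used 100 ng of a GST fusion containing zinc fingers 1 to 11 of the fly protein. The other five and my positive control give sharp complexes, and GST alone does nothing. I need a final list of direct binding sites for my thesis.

Most people would first add more of the same fusion, then discard whatever still fails to move. However, the fingers of fly CTCF can miss sites that the intact protein binds, so even that negative would be inconclusive. Your positive control only proves that the fragment works on that particular site.

Change the protein. Express the complete open reading frame as a GST fusion in E. coli. Despite its size, around 120 kDa, you can get enough active material. Make sure it is intact, and induce cooler if degradation is troublesome.

Retest all eight probes, beginning at 200 ng, or about 1.7 pmol, and titrating from there. Keep your existing controls and add an unrelated probe. The complexes are large, so give them three hours at 12 V/cm on a 3.5% native acrylamide gel in TAE at 4°C.

Any of the three that now shifts with clean controls belongs on your list of in vitro sites, and a motif mutation can settle doubts about specificity. Cross off only those that never shift over a range that shifts your positive control.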